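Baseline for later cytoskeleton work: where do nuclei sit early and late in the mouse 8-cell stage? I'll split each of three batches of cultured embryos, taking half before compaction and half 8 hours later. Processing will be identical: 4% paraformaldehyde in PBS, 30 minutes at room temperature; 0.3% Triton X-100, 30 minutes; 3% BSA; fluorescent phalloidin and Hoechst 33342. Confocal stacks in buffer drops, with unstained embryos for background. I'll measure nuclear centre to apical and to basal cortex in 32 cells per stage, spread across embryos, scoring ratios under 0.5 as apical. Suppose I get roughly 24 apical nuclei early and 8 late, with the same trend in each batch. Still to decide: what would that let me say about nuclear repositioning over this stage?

Let's draw a blastomere roughly 40 μm across. With apical distance divided by basal distance, a ratio under 0.5 puts the nuclear centre in the outer third, about 7 μm or more from the midpoint. We go from 75% of nuclei in that zone to 25%, so what could produce that without any change in life?

We can start with processing. Paraformaldehyde in PBS can shrink or swell cells somewhat, but uniform scaling cancels in a ratio. To create our result, it would have to shift many nuclei by several micrometres along the apical-basal axis, and differently at the two stages. That is unlikely with a routine fixation that crosslinks nuclei into their surroundings. Triton removes membrane lipids after fixation, leaving the actin cortex we measure from. BSA only blocks, and phalloidin and Hoechst arrive too late to affect living actin or nuclear movement. Buffer drops spare us both coverslip squashing and collapse in mounting medium, provided they don't dry. Any stretching along the optical axis also largely cancels for two distances on the same line.

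Next we consider compaction itself. Cells flatten against each other, so the cortex moves as well as the nucleus. The ratio handles overall changes in cell length, but uneven reshaping could contribute to the shift. That would still be a real change in the nucleus's position within its cell, although it limits what we can say about mechanism. We should define the axis in three dimensions in the same way at both stages, and use interphase cells from embryos that still have eight cells.

So we can say that nuclei are mostly apical early in the 8-cell stage and mostly lie more centrally or basally eight hours later, consistently across batches. That is a sound baseline for the cytoskeleton work. Since non-apical includes central, we should show the full ratio distributions before calling them basal. Individual trajectories and active transport would need live imaging and your planned perturbations.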